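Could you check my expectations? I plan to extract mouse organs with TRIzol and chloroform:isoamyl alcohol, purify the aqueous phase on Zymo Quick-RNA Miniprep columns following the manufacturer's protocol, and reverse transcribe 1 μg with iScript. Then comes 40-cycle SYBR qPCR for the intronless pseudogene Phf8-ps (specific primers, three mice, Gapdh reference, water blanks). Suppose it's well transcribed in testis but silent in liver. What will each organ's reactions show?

The obvious expectation is a clear Phf8-ps signal in testis and none in liver. Genomic DNA could undo that, because an intronless target gives the same product from DNA as from cDNA, and water blanks would not reveal it. However, TRIzol separation removes most DNA, and the Quick-RNA protocol includes an on-column DNase I digestion. Keep that step, and confirm it with no-RT reactions.

With both removal steps, your expectation holds. Testis should amplify well with a single melt peak in all three mice, while liver should give no product or only sporadic, very late traces. Gapdh should amplify strongly in both organs, and water blanks should stay negative.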